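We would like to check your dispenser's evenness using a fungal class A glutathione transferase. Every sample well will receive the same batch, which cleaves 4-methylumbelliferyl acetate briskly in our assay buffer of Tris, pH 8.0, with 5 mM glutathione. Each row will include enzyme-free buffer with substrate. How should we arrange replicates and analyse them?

Glutathione's own attack on the ester is no concern, because your enzyme-free wells measure it.

Using one condition throughout can penalise samples with different needs, as when a cell fusion schedule suited to an intact receptor underrates a shortened, peptide-assisted one. Among class A isoforms, glutathione boosts some and suppresses others, so surveys score activity with and without it, and ligand studies use the glutathione-free reaction.

Such bias needs enzymes that differ, and you have a single batch that works in this buffer. Keep glutathione in every well and run three full plates. Subtract the mean blank slope from each initial slope, calculate the coefficient of variation per plate, and compare row and column means to locate uneven dispensing.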